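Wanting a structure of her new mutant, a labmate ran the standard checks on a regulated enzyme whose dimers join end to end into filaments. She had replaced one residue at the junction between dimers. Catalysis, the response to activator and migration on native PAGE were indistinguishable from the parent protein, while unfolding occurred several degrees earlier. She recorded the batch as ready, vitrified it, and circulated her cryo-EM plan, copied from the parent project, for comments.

Most people would reach for filament tracing, as she has, but it could skip her main population. Unassembled dimers can be active and regulated, and native bands do not prove that long filaments exist. The junction substitution and earlier unfolding are better guides.

She should begin with dimer-sized blob picks, boxed at 1.5–2 times the dimer's length, plus larger picks for pairs, without helical symmetry. This precaution rests on sparse evidence, so she should compare raw images with identically prepared parent protein and trace filaments only if the mutant shows them.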